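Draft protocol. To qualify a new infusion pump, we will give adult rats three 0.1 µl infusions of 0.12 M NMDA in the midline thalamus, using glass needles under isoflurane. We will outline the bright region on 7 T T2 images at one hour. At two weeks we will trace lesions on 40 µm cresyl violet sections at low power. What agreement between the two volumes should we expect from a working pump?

Comments. This treats two indirect measures as interchangeable. When each responds to a different consequence of injury, they can disagree widely even though the injury was delivered perfectly.

The scan includes swollen tissue that will survive, and averages about five times the final lesion. The stain includes glia that may obscure the edge of neuronal loss, and can give about half the true neuron-free volume, or less with longer survival. The errors compound, so a gap of roughly five- to tenfold is plausible, varying greatly between rats. You might reject a sound pump.

The early scan is still useful, since successful infusions can already show their largest signal while vehicle leaves just a trace. Published experience is mixed, so establish these relationships locally:

1. Add vehicle rats, and a group infused with your established pump.
2. Scan all of them at one hour, checking the needle tip and recording bright volume.
3. Stain adjacent series with cresyl violet and anti-NeuN (1:2000, 18 hours, room temperature).
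4. Trace the neuron-free zone on every fourth NeuN section, and multiply summed area by 0.16 mm.
5. Set a pass-or-fail scan cutoff against that histology, and compare the pumps on success rate and NeuN volume.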